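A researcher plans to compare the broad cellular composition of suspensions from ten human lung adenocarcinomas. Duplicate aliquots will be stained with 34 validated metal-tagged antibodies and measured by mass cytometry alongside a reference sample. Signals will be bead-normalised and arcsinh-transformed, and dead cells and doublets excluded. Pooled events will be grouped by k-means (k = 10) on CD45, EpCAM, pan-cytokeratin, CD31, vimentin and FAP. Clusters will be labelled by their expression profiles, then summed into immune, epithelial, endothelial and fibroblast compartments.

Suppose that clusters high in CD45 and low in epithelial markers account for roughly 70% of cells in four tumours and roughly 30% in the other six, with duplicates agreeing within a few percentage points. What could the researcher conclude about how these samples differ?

The natural reading is that four suspensions are dominated by immune cells, while the other six are mostly non-immune.

Could k-means have manufactured this difference? It imposes ten groups whether or not ten cell types exist, so it can split one population or merge similar ones. Splitting is harmless here, because the pieces are summed back into compartments. Merging would matter only if large numbers of immune and non-immune cells shared clusters. However, these six markers were chosen to separate broad lineages, CD45 distinguishes leukocytes strongly, and ten clusters leave ample room for four compartments. Pooling also applies the same boundaries to every tumour. Borderline cells might shift a result by a few percentage points, but would not plausibly create a gap of forty.

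The reading holds. Immune cells make up roughly 70% of the live single cells recovered from four tumours and 30% from the other six. This difference of more than twofold in suspension composition far exceeds the variation between duplicates.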